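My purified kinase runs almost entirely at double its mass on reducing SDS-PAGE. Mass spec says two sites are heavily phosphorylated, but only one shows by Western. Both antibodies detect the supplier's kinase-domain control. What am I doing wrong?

My best bet is that your kinase is running as a dimer that survives sample preparation and hides one epitope, even on the membrane, while leaving the other exposed. The isolated kinase domain may not dimerize, so it wouldn't reveal that problem. I'd check these in order:

1. The sample may be incompletely reduced or unfolded, and a brief boil may not be enough. Incubate aliquots in 2x loading buffer (4% SDS, fresh 200 mM DTT). The time needed varies, so start with 5, 15, 30 and 60 minutes at 95°C, or longer at 70°C if it fragments or aggregates. Include your usual preparation, plus one with 8 M urea at 37°C for 30 minutes (hot urea carbamylates proteins). Run a Coomassie gel and both blots. If the missing signal appears with the monomer, you have your fix. Use the mildest treatment that converts nearly all the dimer. If nothing shifts, check the construct's expected mass, including tags, and measure intact mass to look for a covalent dimer.

2. The site may be less occupied than it seems, since abundant phosphopeptide spectra don't establish occupancy. Ask the facility to compare the unmodified peptide with and without phosphatase. If it's an autophosphorylation site, incubate with 1 mM ATP and 10 mM magnesium chloride for 30 minutes and reblot.

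3. The epitope may differ from the control's. Check for species differences, mutations or a neighboring phosphate, any of which could require another antibody.

Include a lambda phosphatase lane to confirm that any recovered signal is phospho-specific. If the blot stays blank and the site is confidently localized, use targeted mass spec instead.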